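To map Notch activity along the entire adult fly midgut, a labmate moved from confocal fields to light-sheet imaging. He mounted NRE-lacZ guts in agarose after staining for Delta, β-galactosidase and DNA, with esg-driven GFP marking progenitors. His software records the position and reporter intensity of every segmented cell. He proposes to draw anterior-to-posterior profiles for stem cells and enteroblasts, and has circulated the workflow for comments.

The stem cell profile would mainly map background along the gut. NRE-lacZ misses these cells' modest Notch activity, and changing microscopes does not change what the reporter expresses. He should rebuild the map with E(spl)mβ-lacZ, which typically labels stem cells faintly and enteroblasts intensely.

He should first confirm that his optics distinguish those faint cells from reporter-free tissue, adding a shorter, cross-calibrated exposure if enteroblasts saturate. The software should assign identity from GFP, size and Delta, then erode each cell volume. Corrected intensity is the mean in that volume minus the median of reporter-free cells of the same type, region and depth. No brightness filter should follow.

He also needs mβ guts with Notch RNAi under esg-Gal4 and temperature-sensitive Gal80. Adults go from 18°C to 29°C for a week or less, with controls sharing their temperature and reporter dosage. Their stem cell profile should sink towards zero, while isolated stem cells in normal guts should retain signal.

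Because the reporter has only qualitative support, he should label the profiles as accumulated reporter expression.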